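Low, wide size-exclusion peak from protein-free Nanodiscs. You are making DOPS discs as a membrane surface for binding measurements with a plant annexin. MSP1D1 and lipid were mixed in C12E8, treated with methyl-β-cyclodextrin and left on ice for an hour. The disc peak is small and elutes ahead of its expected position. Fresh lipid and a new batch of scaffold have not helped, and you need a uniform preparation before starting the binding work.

The first suspect is the incubation on ice. DOPS is still fluid there, but fluidity does not guarantee good assembly with cyclodextrin. Detergent is probably captured faster than cold lipid can exchange, leaving fewer, less uniform discs. Waiting longer at a cool temperature is no substitute for warmth.

To correct this, prepare a fresh, glycerol-free mixture and total its C12E8, including that in the lipid stock. Multiply percent (w/v) by 18.6 to obtain mM. Warm the mixture at 30 °C for 5 minutes, then add equimolar methyl-β-cyclodextrin all at once and mix immediately. Avoid an excess, which can strip lipid. Keep it at 30 °C for 10 minutes for a 100 µl trial, or 15 minutes for millilitre volumes. Only then chill it, spin at 100,000 × g for 20 minutes at 4 °C, and run a cold, detergent-free column.

Look for a taller, narrower, later peak at 280 nm. Avoid ranking preparations by tryptophan fluorescence, because the scaffold's signal changes with temperature and detergent.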